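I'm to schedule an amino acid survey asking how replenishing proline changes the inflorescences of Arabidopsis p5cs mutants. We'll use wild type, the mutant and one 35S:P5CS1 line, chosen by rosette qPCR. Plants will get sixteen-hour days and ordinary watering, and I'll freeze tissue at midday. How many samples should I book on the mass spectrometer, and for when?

Before counting tubes, I should ask whether my groups will still differ at harvest. The evidence for that will come from a younger plant and another organ. If a contrast disappears in the meantime, replication only measures its absence more precisely.

Here the contrast rests on 35S-driven P5CS, which can go quiet around flowering, apparently by silencing. I could end up profiling two equally deficient sets of flowers and reporting that replenishing proline changes nothing. A replacement line might do the same.

Mild salt can return floral proline to about the unstressed wild-type level. I couldn't have reasoned my way to that, since the mechanism is unknown, and with so little evidence I need my own check. Salt may itself move proline and other amino acids, so my main comparison must be with the salted mutant.

That makes three genotypes under two regimes, and four samples each gives 24. I'll give the salted half 100 mM NaCl, 5.84 g per liter, twice weekly from the onset of flowering until harvest, and collect flowers that developed under treatment. I'll book the run to follow a quick proline assay, which should show salted transgenics clearly above salted mutants and close to unsalted wild type.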